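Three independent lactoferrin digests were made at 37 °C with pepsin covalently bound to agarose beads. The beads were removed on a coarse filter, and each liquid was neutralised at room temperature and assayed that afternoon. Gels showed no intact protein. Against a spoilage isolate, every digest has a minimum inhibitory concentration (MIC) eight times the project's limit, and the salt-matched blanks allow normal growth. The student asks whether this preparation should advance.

Growth is inhibited when the active material reaches some threshold concentration, T. If a fraction a of the starting protein becomes active material, and a fraction s of that activity survives the stopping step, a simple model gives:

Measured MIC = T / (a × s).

A high MIC can therefore reflect either a weak digest or a damaging stop. When pepsin is inactivated at 80 °C, s may fall to around one twentieth, though that size is poorly established. Lactoferricin's stability does not ensure that s equals one, because other fragments may carry the activity. For a heated digest, one would stop a matched portion with NaOH at pH 8.0 instead. T and a then cancel, leaving heated MIC / unheated MIC = 1/s.

In this experiment, however, digestion ended when the beads were filtered out, and nothing exceeded 37 °C. There is no loss from heat inactivation to estimate, so that comparison is unnecessary.

Compare the MIC directly with the limit. Eightfold is three doubling dilutions, well beyond the single dilution expected from noise. This preparation should not advance against this isolate.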